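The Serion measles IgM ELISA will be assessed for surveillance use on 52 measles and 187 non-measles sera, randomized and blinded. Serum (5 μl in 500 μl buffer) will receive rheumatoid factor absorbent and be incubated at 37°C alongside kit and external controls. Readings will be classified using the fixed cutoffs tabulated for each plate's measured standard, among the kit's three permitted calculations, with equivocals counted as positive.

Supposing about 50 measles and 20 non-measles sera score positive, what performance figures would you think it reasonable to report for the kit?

The three permitted calculations could place a borderline reading on different sides of a cutoff. Each reclassified measles serum would shift sensitivity by about 1.9 percentage points, and each non-measles serum would shift specificity by about 0.5. However, one method has been chosen beforehand for every plate, with the measured standard adjusting for variation between runs. The other calculations therefore cannot distort the figures for the method used.

The rheumatoid factor absorbent also deserves consideration, since precipitating IgG could carry down some specific IgM and dilutes the specimen. Losses would have to push weak positives below even the equivocal zone to matter. Absorption and a dilution of roughly 1:100 are part of the kit's intended procedure, as is incubation at 37°C, so any small loss belongs to its real performance. Removing IgG also reduces competition for the coated antigen.

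Counting equivocals as positive favors sensitivity at some cost to specificity. They could account for several of the 20 false positives, but this is a reasonable surveillance rule that only needs to be stated.

It is reasonable to report a sensitivity of 96.2% (50/52; approximate 95% confidence interval 87–99%) and a specificity of 89.3% (167/187; approximately 84–93%), together with the cutoff method and the number of equivocals counted as positive. The positive and negative predictive values, about 71% (50/70) and 99% (167/169), apply only at this panel's measles prevalence of about 22%.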